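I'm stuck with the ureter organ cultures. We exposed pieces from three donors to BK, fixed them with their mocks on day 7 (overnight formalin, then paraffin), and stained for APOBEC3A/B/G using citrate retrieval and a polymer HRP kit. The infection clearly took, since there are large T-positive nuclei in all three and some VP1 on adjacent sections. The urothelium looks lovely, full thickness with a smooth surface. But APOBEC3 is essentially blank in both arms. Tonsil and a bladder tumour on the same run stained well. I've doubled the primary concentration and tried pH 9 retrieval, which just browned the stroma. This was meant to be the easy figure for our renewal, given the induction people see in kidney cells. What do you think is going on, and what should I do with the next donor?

My best bet is that day 7 is about two weeks too early. Your controls stain, and that smooth, intact surface suggests the infection hasn't yet caused much cell damage or shedding. Quiescent urothelium can run more slowly than dividing kidney cells, and APOBEC3 appears as infected cells are pushed out of the surface, probably partly through local interferon. Even at day 14, large T and VP1 can be widespread with almost no APOBEC3.

Less likely, it's induced below the antibody's detection limit, which RNA in situ hybridisation on your existing blocks would test fastest. First, though, stain deeper levels alongside VP1, as a small focal response is easily missed. Go back to citrate and your original dilution.

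For the next donor, fix an infected and mock pair at about day 21, adding days 14 and 28 if tissue allows, since the pace can vary. Follow viral DNA in the medium, and freeze a sliver at each harvest for APOBEC3A, APOBEC3B and MX1 qPCR. Give a spare piece interferon beta, around 1,000 U/ml for 24 to 48 hours, to test whether your ureter can produce a stainable signal. Handle the surface gently to retain shedding cells, and confirm the stage by finding nuclear inclusions and VP1-positive cells leaving the surface. Score neighbours separately from infected cells, since the response is mostly in virus-negative bystanders.

If only the RNA rises, use that for the renewal. If late tissue with clear shedding stays negative by both methods while the interferon control responds, the lack of induction in your cultures may be real.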